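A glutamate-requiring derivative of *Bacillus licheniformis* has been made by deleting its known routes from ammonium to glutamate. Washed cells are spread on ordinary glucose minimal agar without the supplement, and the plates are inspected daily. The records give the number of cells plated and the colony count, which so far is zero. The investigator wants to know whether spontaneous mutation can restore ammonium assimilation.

Colony counts record only mutants that grow enough to be seen. Expected colonies therefore roughly equal N × f × p(S), for N cells, mutant frequency f, and probability p of visible growth at substrate concentration S. A substitute enzyme's rate is approximately Vmax × S/(Km + S). When Km is large, ordinary agar can leave p near zero, so increasing N achieves little. Increase S first: plate a series from standard ammonium, through fivefold, to the wild type's tolerance limit. A remaining zero applies only to those concentrations.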